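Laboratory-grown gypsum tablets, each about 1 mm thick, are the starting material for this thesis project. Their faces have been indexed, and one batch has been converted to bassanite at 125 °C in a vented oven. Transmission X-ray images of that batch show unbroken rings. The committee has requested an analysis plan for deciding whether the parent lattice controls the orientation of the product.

No verdict will rest on the existing rings. A millimetre of gypsum is apparently enough to hold released water in cavities, where dissolution and fresh precipitation erase orientation while the outer form survives.

The deciding specimens will therefore be unheated tablets ground into micrometre grains and only then dehydrated, in a thin open layer at 130 °C for an hour. Powdering the converted batch would merely sample material that is already disordered. We will aim for a 15.7% weight loss, treating values near 20.9% as soluble anhydrite.

Several porous grains will each be probed at several points by electron diffraction, with doses well under 3,000 electrons/Å². Patterns that lose their weak odd-l h0l reflections will be excluded as beam-altered. Consistent bassanite spots across an originally single grain will count as support for parental control, although exact axis relationships will require indexing that grain beforehand.

The water explanation remains an inference. We will check it by warming a tablet for 30 minutes at 100 °C and looking through it for cavities and randomly directed fibres.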